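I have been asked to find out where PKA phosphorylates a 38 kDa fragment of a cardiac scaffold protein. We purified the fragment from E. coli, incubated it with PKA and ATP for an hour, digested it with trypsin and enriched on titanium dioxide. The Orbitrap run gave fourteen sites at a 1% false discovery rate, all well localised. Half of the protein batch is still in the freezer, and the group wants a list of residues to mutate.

Before I order primers, I need to know which sites would have appeared without PKA. The scores support a phosphate's presence and position but say nothing about its origin. Host phosphorylation, contaminating kinases or carryover can leave traces that enrichment makes visible, perhaps accounting for half a list. That estimate rests on little evidence, and labs differ, so I must measure it on our batch.

What matters most is replicated controls. I will set up at least three reactions with PKA and three without, all containing ATP and the same substrate batch. Each gets an equal β-casein spike before digestion, then identical enrichment, acquisition and searching. Controls go on the column first.

One control would mislead me because background comes and goes. A site detected with probability p escapes n independent runs with probability (1 − p)^n. At p = 1/3, even three controls miss it 30% of the time.

So I will count detections per site in each condition, pooling all covering peptides, and also extract peak areas from every run, including those without an identification. After normalising to β-casein, I will judge each PKA-to-control ratio against the replicate scatter.

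Sites reproducibly present with PKA and absent from controls are kinase-dependent. Those present in controls but apparently higher with PKA remain possible targets until the areas confirm the rise. Unchanged sites cannot be credited to PKA. My table will show control results beside each residue.

For the important sites, I will compare radiolabelled ATP incorporation into wild type and alanine mutants, alongside substrate-only and kinase-only reactions, since this counts only new phosphate. Inactive PKA will test for contaminating activity, and omitting ATP will show whether background predates the incubation.

Finally, I will check coverage and probe poorly covered regions by immunoblot where possible. Site preference would need occupancy measurements, and claims about heart cells would need cellular evidence. For today, I have fourteen detected sites.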